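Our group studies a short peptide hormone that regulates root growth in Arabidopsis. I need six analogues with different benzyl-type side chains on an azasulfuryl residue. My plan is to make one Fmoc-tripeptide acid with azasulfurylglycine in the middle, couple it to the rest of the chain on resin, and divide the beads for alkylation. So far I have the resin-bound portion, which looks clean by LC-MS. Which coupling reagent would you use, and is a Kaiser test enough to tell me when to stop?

Change the building block before choosing a reagent. If you activate that acid while the hydrazide nitrogen attached to sulfur still carries hydrogen, the fragment can split and deliver only its N-terminal residue. Most of your chains could end up two residues short, and the Kaiser test would still turn negative because their amines have been acylated. Leaving out base is no cure, since diisopropylcarbodiimide (DIC) alone can cyclize such fragments to a sulfahydantoin.

Put a temporary Fmoc on that nitrogen, as follows.

1. Build the tripeptide as its tert-butyl ester with Alloc on the N-terminus. Alloc will withstand both piperidine and alkylation.
2. Add Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane. Stir for 1 hour at 0 °C and 18 hours at room temperature, then purify by chromatography, allowing for the loss of about a third. Everything afterward runs at room temperature.
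3. Free the acid with 1:1 TFA/dichloromethane for 1.5 hours.
4. Shake the resin with the acid, DIC and HOBt (1.25 equivalents each) in DMF for 18 hours. Cap with acetic anhydride while Fmoc is still attached.
5. Apply 20% piperidine in DMF twice for 30 minutes, then divide the beads.
6. Give each portion its arylmethyl bromide and 40% aqueous tetraethylammonium hydroxide (3 equivalents each) in DMF for 18 hours. Expect half to three quarters to be monoalkylated, with some dialkylation.
7. Remove Alloc using Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7 equivalents) in 3:2 dichloromethane/DMF, twice for 2 hours. Wash with 0.5% sodium diethyldithiocarbamate, or further elongation may suffer.

Run LC-MS on test cleavages after steps 4 and 6. The shortened chain keeps its N-terminal protecting group and falls below the unsubstituted target by 94 Da plus the mass of the fragment's C-terminal residue. Experience with this chemistry is limited to one peptide family, so check a small portion of your hormone resin first.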